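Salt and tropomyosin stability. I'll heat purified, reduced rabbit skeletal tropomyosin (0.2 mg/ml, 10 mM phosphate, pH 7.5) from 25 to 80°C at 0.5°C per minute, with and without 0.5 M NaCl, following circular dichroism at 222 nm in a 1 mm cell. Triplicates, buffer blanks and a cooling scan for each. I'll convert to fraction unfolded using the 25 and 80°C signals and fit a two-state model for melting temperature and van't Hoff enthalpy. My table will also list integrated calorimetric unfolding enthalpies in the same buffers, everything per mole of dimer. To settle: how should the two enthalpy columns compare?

Suppose we get clean blanks, matching triplicates and reversible curves, yet the wrong enthalpy. What went unchecked? The two-state assumption did, because reversible unfolding can still pass through intermediates.

Calorimetry adds up the heat absorbed whatever the pathway, whereas our van't Hoff value comes from the curve's steepness. They agree if the whole dimer melts as one unit. Tropomyosin is a coiled coil about 40 nm long, with regions of different stability melting at different temperatures, so intermediates are expected. At 222 nm, these transitions merge into a broad curve, which our fit reads as a small enthalpy. Even three equal, independent regions melting at the same temperature would give about a third of the total.

Could normalization be responsible instead? Fraying at 25°C and sloping baselines will distort the fit, but correcting them is unlikely to close a gap that large.

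We should expect the van't Hoff column to fall well below the calorimetric column in both buffers, roughly by twofold or more, even with everything expressed per dimer. Salt should raise the midpoint without making melting two-state. We should label the fitted values as apparent, use calorimetry for total enthalpy, and compare the CD derivative with the calorimetric peaks.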